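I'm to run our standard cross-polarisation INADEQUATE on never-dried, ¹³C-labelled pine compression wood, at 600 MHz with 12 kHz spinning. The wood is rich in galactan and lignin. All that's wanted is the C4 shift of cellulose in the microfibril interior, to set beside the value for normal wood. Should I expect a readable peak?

I'm taking an experiment that needs resolved lines into a material that may not provide them. Where chains are held in many slightly different conformations, their signals broaden and merge with anything nearby. That happens to galactan in compression wood, even never dried. It overlaps cellulose, and INADEQUATE yields only scraps of its assignment.

To spoil my answer, though, it would have to reach the peak I'm reading. Interior cellulose C4 lies near 89 ppm. The closest galactan backbone carbons are C4 at 78.5 ppm and C1 near 105 ppm, and even lines a few ppm wide can't bridge those gaps.

So I expect a crowded region at 72–76 ppm, which I don't need, and a readable C4 near 89 ppm. I'll run the standard experiment and report that shift.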